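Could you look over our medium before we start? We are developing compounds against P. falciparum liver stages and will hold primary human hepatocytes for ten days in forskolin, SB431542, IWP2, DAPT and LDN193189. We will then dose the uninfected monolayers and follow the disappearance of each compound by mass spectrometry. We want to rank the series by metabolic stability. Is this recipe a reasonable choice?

Yes, go ahead with it. This cocktail becomes a concern when the readout is falciparum schizont number or size, because preserving the host does not ensure good parasite growth. Your wells contain no parasites. You are measuring hepatocyte function, and maintaining differentiation is what the recipe is for, so there is no need to rebuild it compound by compound. Confirm drug-metabolizing activity on the dosing day, include reference drugs with fast and slow clearance and cell-free controls, and rank your series by depletion rate normalized to viable cell number.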